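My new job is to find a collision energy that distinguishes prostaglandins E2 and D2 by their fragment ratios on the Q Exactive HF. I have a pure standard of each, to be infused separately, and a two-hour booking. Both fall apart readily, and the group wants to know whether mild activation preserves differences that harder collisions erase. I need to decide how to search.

Co-isolating the isomers would be the usual fear, but separate infusions rule that out.

What gives me pause is that I'd be searching against the lower stop of a control. If a system has ceased responding there, a fine search tests one condition repeatedly while appearing thorough.

Suppose I tried every unit from NCE 10 to 17 and found similar ratios for both isomers. I'd write off mild activation after what might be a single test, and miss any separation just beyond it. On this model, mediator curves are often level up to about 18. An energy floor is only a candidate explanation, and I can't assume that fragile ions escape.

I'll locate each isomer's edge with repeated scans at 10, 18 and 20, filling in below only if 10 and 18 disagree, and moving upward if all three coincide. Given an edge at 18, I'll keep 10 as my plateau reference, take unit steps from 18 to 24, and finish with 27, 32 and 40. I'll compare fitted ratios only above both edges.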